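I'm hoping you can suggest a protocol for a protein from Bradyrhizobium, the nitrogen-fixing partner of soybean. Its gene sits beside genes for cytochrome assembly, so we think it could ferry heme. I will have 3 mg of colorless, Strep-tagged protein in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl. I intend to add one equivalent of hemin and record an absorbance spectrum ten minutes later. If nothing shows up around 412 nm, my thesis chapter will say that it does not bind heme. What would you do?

I would extend the experiment to six hours and run it both with and without the reductant dithiothreitol (DTT). The reason is a heme-binding protein from Shewanella oneidensis called HtpA. Mixed with hemin alone, it needs over four hours to develop its 412 nm peak, whereas 5 mM DTT gives an earlier and bigger one. Whether that carries over to your protein is an open question, but if so, a ten-minute reading would put a false negative in your thesis.

1. In the morning, make fresh DTT and dissolve fresh hemin in DMSO.
2. Using your present buffer, set up two mixtures of 10 µM protein and 10 µM hemin. Include 5 mM DTT in one of them.
3. For each mixture, prepare a matching tube lacking protein and another lacking hemin. Start these at the same time, since a fresh control cannot correct for changes that occur on standing.
4. Keep everything dark at 20 °C. Collect 300–600 nm spectra immediately, after 30 minutes, and every hour through hour six. Follow both conditions throughout, as DTT is not known to eliminate the lag even for HtpA.
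5. Correct all spectra for buffer. At each time point, calculate mixture minus hemin control minus protein control. Disregard any peak that also forms in hemin alone.

A peak that appears promptly and holds steady in both mixtures means that short assays will serve for later work. For a slow or DTT-dependent peak, adopt whichever condition gives the cleaner signal and wait for a plateau. Then put a known nonbinder through the same treatment and confirm that it stays flat.

If both mixtures remain blank, check folding, for instance by circular dichroism. The first alternative reductant to try is sodium dithionite, under oxygen-free conditions and with its own controls. If that is blank as well, state in the chapter that no binding was detected, and list the reductants and incubation times.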